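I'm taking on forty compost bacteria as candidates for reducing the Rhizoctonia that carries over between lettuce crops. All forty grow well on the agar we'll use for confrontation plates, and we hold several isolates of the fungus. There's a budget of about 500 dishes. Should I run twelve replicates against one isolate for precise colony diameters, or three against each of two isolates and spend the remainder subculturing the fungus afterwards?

The usual objection is that a fungal medium handicaps bacteria, but these all grow well on it.

What bothers me is that the first design asks how much something grows under attack, when we need to know whether it's alive afterwards. Arrest and death both stop expansion, and death that comes late leaves most of the expansion already done. Repeating the measurement more often can't separate them.

Here a bacterium could hold Rhizoctonia to a tiny colony that resumes growing once released, while another lets it spread and then destroys it. Twelve replicates would confidently rank the first above the second, and I might throw away the one better suited to reducing carryover. Yeasts facing the ash dieback fungus get misranked like this. I don't know that these bacteria will, but subcultures should tell me.

I'll take the second design and choose on both regrowth and inhibition. Two isolates give me a chance of spotting killing that is confined to one. With fungus-only plates, and a non-antagonistic bacterium to show what any neighbour does, it comes to 252 dishes per round. Every dish, however weak its inhibition, will supply an equal plug from the same position, away from the bacteria. When control plugs have grown well, I'll calculate 100 × treated regrowth/control regrowth, excluding the plug, and flag any that carry bacteria, since continued suppression could pass for death. Candidates that abolish or sharply reduce regrowth of one isolate and beat the baseline against the other will go to the lettuce trial, along with the strongest reversible inhibitors.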